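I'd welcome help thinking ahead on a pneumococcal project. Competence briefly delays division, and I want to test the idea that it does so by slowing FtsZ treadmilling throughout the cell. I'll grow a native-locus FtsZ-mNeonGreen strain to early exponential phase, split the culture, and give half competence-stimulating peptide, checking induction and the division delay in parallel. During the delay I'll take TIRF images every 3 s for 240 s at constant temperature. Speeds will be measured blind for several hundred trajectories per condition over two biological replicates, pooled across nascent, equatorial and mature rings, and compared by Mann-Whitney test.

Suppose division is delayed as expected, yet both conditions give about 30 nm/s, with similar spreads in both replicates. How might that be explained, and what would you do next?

If this result were misleading, I would look first at pooling, which your induction and division controls cannot check. A slowdown confined to one uncommon ring class could disappear into the total. Your hypothesis, however, is slowing throughout the cell, which would shift every class. Even a substantial slow subset should broaden the distribution or add a shoulder. With several hundred trajectories and matching spreads in both replicates, a hidden general slowdown is implausible, although a small stage-specific effect remains possible.

The other gap is that the cells under the objective might have recovered while the parallel culture remained delayed. That would require mounting to reverse the response within minutes. Once induced, the competence proteins are already present, and you are taking four-minute movies within the delay, so I think this unlikely. Your sampling is also adequate, since filaments move about 90 nm per frame and slower tracks would remain measurable.

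The likeliest explanation is that competence delays division without slowing FtsZ treadmilling overall. Pneumococcal constriction depends on septal peptidoglycan synthesis by FtsW and PBP2x, whose movement is largely independent of treadmilling, so FtsZ can keep moving at 30 nm/s while the septum stalls. I would split the existing tracks by ring class as a cheap secondary analysis, then turn to the synthase. Measure single-molecule PBP2x or FtsW speeds and the fraction moving, alongside septal incorporation of fluorescent D-amino acids, with and without peptide. Repeating this in a comM deletion would test whether any reduction depends on the competence-induced division inhibitor.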